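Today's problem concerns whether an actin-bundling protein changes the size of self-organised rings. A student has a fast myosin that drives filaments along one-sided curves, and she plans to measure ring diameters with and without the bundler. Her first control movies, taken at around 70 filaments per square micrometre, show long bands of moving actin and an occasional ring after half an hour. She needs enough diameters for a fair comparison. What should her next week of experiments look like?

Most people would add actin to get more collisions, and then film for longer. But the extra actin works against her. Perfusion lines filaments up into streams, and a ring can close only when filaments bend out of them. Crowding apparently makes streams harder to leave, long before the surface runs out of room. Waiting recovers only part of the loss, and she would be building her comparison on a handful of stragglers.

Her priority is to come down to about fifteen filaments per square micrometre, near the threshold for collective movement. Here is how she gets there.

First, she watches sparse filaments and adds motor until their curvature stops rising. Dividing 115 by that curvature, in degrees per micrometre, gives a diameter in micrometres. She should expect rings about that wide or wider.

Next, she tries 2.4 micromolar unlabelled filamentous actin, spiked with a known labelled fraction. She lets it attach without ATP and washes away the remainder. Labelled count divided by area, then by that fraction, tells her the density. She matches this between conditions and leaves out methylcellulose, which can unsettle rings from half a percent upwards.

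Now she adds ATP and records under weak light for fifteen to twenty minutes. Some young rings vanish, so she measures at a fixed time beyond ten minutes. Each ring should stay put and rotate as single filaments curve, although a tenth or so of its members may go backwards. Stubborn streams mean she should load less and inspect her wash. Lone circlers mean she should load more.

Finally, she compares inner and outer diameters, treating chambers as her replicates. Remember that fifteen is a thinly supported starting value, with no known lower bound. A bundler may shift both the timing and the best loading, so she should check neighbouring densities in both conditions.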